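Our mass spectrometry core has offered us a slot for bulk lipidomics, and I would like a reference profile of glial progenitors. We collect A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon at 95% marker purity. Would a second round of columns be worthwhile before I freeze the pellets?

Repeating the columns usually improves purity, but here roughly four-fifths of correctly selected cells are postmitotic neurons, so you would still be profiling mostly neurons. Instead, grow the isolate on fibronectin/laminin in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF. Allow about seven days and two passages, discarding floating cells. The neurons are lost through weak attachment and poor survival. Evidence for this is limited, so verify that βIII-tubulin staining has disappeared from a sister dish before pelleting. Label the profile as culture-expanded, since medium can alter lipids.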